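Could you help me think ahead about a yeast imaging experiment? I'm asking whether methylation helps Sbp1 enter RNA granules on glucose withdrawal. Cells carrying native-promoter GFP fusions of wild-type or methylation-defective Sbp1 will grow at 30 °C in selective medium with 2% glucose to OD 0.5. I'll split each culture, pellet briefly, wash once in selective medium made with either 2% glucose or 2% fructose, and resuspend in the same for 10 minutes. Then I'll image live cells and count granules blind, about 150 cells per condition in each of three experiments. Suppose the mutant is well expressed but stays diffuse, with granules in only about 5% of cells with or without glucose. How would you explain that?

Consider what your cells experience. They are fermenting glucose, spend a short time in a pellet, and are then surrounded by 2% fructose. Fructose enters through the hexose transporters they already have, is phosphorylated by Hxk1 and Hxk2, and feeds straight into glycolysis. No new enzymes are needed, and even the wash contains sugar. ATP stays high and translation continues. The abrupt energy drop and release of mRNA from polysomes that drive granule formation on glucose withdrawal never really occur, so at ten minutes you are imaging fed cells.

I did wonder whether one wash and ten minutes would be too mild. With sugar-free medium, though, translation collapses within minutes and P-bodies are usually evident by ten, although stress granules can take longer. A well-drained wash leaves little glucose, and here that residue is trivial beside the fructose. More washing or a slightly longer wait would not help. Any brief stress from pelleting should reverse in either medium, so your 5% probably reflects background granules plus a little handling.

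I would explain the diffuse mutant by the absence of starvation, and I'd expect wild-type Sbp1 to stay near baseline too. The result would say nothing yet about methylation. Wash and resuspend in selective medium with no sugar, keeping glucose as the control and mounting each sample in its own medium. Image at 10 and about 30 minutes, ideally with Edc3-mCherry or a tagged Pab1 to show that granules form in both strains. If wild-type Sbp1 then enters granules while the mutant stays diffuse, you have a recruitment defect. If the mutant replaces arginines, testing wild-type Sbp1 in hmt1Δ cells will help separate loss of methylation from loss of the arginines themselves.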